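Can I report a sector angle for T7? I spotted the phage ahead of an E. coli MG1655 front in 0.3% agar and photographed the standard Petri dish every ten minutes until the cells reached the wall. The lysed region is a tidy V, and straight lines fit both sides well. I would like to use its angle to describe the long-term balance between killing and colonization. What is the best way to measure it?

Best answer: Rerun the experiment on a 24-cm plate for about 48 hours before treating any angle as permanent. Where cells die, attractant goes unconsumed, so the gradient tilts toward the gap. The flanks can follow it inward and rejoin, leaving a thin infection that travels with the front. This can take a day or more and some 15 cm, so your dish ends too soon.

1. Passage cells from the leading edge until their speed stabilizes, since faster mutants distort fronts.
2. Inoculate near a corner, spot phage about 2 cm ahead, and cover with mineral oil against evaporation. Stay within 0.2–0.3% agar, as stiffer gels can disrupt transport.
3. Titrate the phage, because the dose needed ranges from a few particles to thousands.
4. Subtract consecutive images to distinguish the front from later lysis. Accept a steady state only when the gap at the front stops changing and infection speed equals front speed.

For a reaction-diffusion-advection model, two choices matter most. Split infection into L ≈ 1/CV² stages, where CV is the latent period's coefficient of variation, and keep nutrient R separate from attractant a. A single exponential stage keeps the edges diverging, while a merged field keeps them straight.

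Use lysis rate ηf and burst size 1+βf, where η and β set the nutrient-rich values, f = R/(R+K), and K is the growth half-saturation constant. Let infected cells consume and swim without dividing. Set drift to χ∇ln[(1+a/a₋)/(1+a/a₊)], with chemotactic coefficient χ and sensing limits a₋ and a₊. Fade out phage reactions below one virion per grid cell. Fit χ and bacterial diffusion to front speed, check successive shapes, then predict another layout without refitting.

This picture covers days on uniform agar and says nothing about resistance evolution or temperate phage.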